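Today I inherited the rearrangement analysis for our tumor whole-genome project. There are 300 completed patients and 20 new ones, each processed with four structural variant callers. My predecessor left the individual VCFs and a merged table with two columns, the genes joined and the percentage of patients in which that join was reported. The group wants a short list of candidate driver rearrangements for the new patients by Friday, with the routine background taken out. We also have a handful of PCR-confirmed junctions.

What does that percentage count? Apparently a report from any caller. A join that one program invents in a third of patients would then look just like one that all four find in a third. I could throw away a real, well-supported driver because of one program's mistakes in other people. Working with DNA doesn't change that.

So I'll rebuild from the VCFs, harmonizing gene names, matching unordered pairs and keeping each caller's breakpoints, orientation and reads. Agreement comes first, for old and new patients. I'll start at two of four, since every caller misses things.

My background frequency becomes the number of past patients with at least two callers supporting the join in one sample, divided by 300. I'll try a 10% cutoff after checking that our commonest driver sits well below it.

I also want four per-caller frequencies. If just one is high, I'll discount that vote and examine the remaining support. If two are high, they may share an error.

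These settings are unproven here, so I'll test the confirmed junctions, omitting each patient from the table in turn. Events that few callers can detect get separate review.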